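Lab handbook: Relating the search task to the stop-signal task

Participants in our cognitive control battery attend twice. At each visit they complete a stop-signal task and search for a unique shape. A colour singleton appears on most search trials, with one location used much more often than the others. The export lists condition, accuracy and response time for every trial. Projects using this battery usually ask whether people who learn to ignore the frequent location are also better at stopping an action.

Steps 3 and 4 are the most likely to change your conclusion.

1. Score all three search conditions, using correct-trial means. Suppression is S = rare − frequent, and capture is C = rare − absent. Draw the two rare means from non-overlapping trials, because reusing trials builds the same error into both scores. Let Y be the stopping score.

2. Establish reliability for S, C and Y. Use thousands of random within-condition splits and the correction 2r/(1 + r). The expected correlation is limited to √(reliability of S × reliability of Y), so a null is uninformative when either approaches zero.

3. Recalculate reliability without bivariate outliers. Plot odd against even trials and the first visit against the second. Flag squared robust distances above our preset 13.8, using the minimum covariance determinant. Removing a small minority can take reliability from moderate to almost nothing. Keep both estimates in the report, as extreme performance can be real.

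4. Control for capture. People who are more disrupted by the singleton have more room to improve, so expect S and C to correlate at roughly one half. A plain correlation with stopping could therefore arise through capture alone. Give intervals for both rSY and the partial correlation, (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)]. Our preferred route is to compute this per posterior draw from a hierarchical model of the three conditions and Y, with correlated participant effects, because measurement error in C otherwise leaves residual confounding.

5. Repeat step 4 with flagged participants omitted. Describe an association as specific to learning only when it holds after both adjustment and omission. When controlling for capture eliminates it, write that learning and distractibility could not be distinguished.

6. Redo these checks for every task variant. The expectations above derive mostly from a single design with one frequent location. Extra visits or eye tracking might improve reliability, but neither is established for suppression.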